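A hasty microscopist takes every strand-specific FISH spot to mean that an enzyme removed the labelled DNA strand, exposing its partner to a fluorescent probe. Yet fly testes fixed in strong acetic acid glow without any label, probably because acid damage admits the enzyme. A harsh step can manufacture the very evidence being sought.

**Exercise**

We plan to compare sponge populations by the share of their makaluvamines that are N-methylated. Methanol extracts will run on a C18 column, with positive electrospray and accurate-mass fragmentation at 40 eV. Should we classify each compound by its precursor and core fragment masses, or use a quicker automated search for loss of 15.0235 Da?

**Solution**

Here too, an energetic treatment precedes observation, and it can create pieces that the sample never contained. Collisions correspond to the acid, and departing methyl to the spot. Methyl-free makaluvamine I loses both •CH₃ and CH₄, apparently by core rearrangement, so the quick search would inflate the methylated share.

Choose the first way, since neither loss establishes N-methylation. Whereas the microscopist changes the fixative, you change the evidence you accept. Require an extra CH₂ (14.0157 Da) in both precursor and core fragments, as in 202.0975 against 188.0818 for the protonated core. Confirm that this separates makaluvamine A from I, allow for extra carbons elsewhere, and label matches "putative N-methyl".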